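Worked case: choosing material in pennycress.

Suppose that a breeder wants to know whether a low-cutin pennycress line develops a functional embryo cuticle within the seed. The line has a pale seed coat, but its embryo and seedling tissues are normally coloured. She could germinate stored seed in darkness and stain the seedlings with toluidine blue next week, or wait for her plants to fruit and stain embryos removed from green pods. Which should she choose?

The unusual coat colour might seem to complicate scoring, but neither method scores the coat.

The quicker route substitutes a later stage for the one in question. Such a substitute is trustworthy only if the property survives the transition unchanged, which cannot be assumed of a thin covering on a growing body.

Here the transition is germination. In the related Arabidopsis, leaky seedlings can follow embryos with wild-type staining, possibly because rapid enlargement overstretches a weak cuticle. The evidence covers few genotypes, so for pennycress this is a suspicion. It is enough to mean that blue seedlings could lead her to reject a line whose embryos seal properly.

She should wait and use embryos, taken at full expansion but before drying. Arabidopsis embryos start to exclude dye only near mid torpedo, later than their appearance suggests, so she must locate the pennycress window by staining wild type at successive ages. A starting treatment is one minute in 0.05% toluidine blue with 0.4% Tween 20, then five rinses. Once controls stay largely clear, she can compare many uninjured embryos at that same stage.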